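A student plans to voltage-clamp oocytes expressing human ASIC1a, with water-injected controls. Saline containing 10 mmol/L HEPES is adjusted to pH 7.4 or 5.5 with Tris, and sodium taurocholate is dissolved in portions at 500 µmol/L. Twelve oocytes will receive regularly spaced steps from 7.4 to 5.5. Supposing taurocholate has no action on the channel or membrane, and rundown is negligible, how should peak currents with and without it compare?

I start with what sets the peak current: the number of available channels, the proton concentration that opens them, and the driving force on sodium. If taurocholate leaves the channel and membrane alone, it could only change the signal by changing the solution.

My main question is whether it shifts the pH. HEPES has a pKa near 7.5, so it buffers well at 7.4 but poorly at 5.5, and water-injected oocytes would not reveal an altered stimulus. However, taurocholate is the salt of a strong sulfonic acid and takes up essentially no protons at either pH. Any appreciable shift would have to come from an impurity in an addition of only 0.5 mmol/L. Also, pH 5.5 is near the plateau for ASIC1a, which is half activated at roughly 6.5, so a shift of a tenth or two would barely change the peak. The holding pH matters more because it controls steady-state desensitization, but that solution is well buffered.

I also wonder about the other ions. The added sodium is roughly half a percent of that in ordinary saline, which changes the driving force by only about a tenth of a millivolt. Binding calcium could favour opening, but this little taurocholate, well below its micellar concentration, should bind very little.

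I therefore expect essentially equal peaks with and without taurocholate, giving a ratio near 1 within recording scatter, and negligible responses in water-injected oocytes. Checking the final pH is sensible, but dissolving this salt should not produce an apparent drug effect.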